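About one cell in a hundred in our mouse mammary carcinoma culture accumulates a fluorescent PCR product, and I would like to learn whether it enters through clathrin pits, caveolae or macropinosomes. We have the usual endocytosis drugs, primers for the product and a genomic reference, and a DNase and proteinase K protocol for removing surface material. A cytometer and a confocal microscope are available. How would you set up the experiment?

Most people would apply one published dose per pathway and look for a fall in qPCR signal. With uptake this rare, the signal can instead climb five- to thirtyfold. A drug can inhibit only 1% of your cells but can injure any of them, and DNA admitted that way apparently withstands stripping.

Begin by confirming the competent fraction, f, by confocal imaging after protease treatment. Then titrate several drugs per route, including nystatin and cytochalasin D, because safety in another line does not carry over. Have an impermeant dye present alongside the fluorescent DNA. Record the increase in the dye-positive fraction, d, and the DNA brightness of those cells relative to competent ones, k.

Leakage adds about kd/f to your treated-to-control ratio. To see a 50% reduction, you might hold that below 0.1, which means d below 0.1% at equal brightness. Otherwise, switch drugs or sort intact cells. These precautions have not been validated, so also watch for more DNA-positive cells or fluorescence in unrelated channels.

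Finally, digest and run qPCR at acceptable doses. Name a route only when separate inhibitors reproducibly reduce internal DNA.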